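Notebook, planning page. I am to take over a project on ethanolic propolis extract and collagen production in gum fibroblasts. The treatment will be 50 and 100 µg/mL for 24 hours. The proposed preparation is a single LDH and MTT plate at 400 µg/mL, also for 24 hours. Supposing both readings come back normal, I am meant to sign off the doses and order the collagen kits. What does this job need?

A quick sign-off could have me reporting membrane damage as a collagen effect. Ethanolic extracts can cause leakage at doses below one that looks harmless, so I should check propolis directly.

I'll measure 24-hour LDH release in twofold steps from 6.25 to 400 µg/mL, against matched vehicle and full lysis. I'll compare cell-free absorbance before and after centrifuging for precipitation, and add each dilution to lysate, moving to dye exclusion if LDH activity falls below vehicle's. Whatever MTT says, I'll approve only tested doses beneath the first that releases over 10%.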